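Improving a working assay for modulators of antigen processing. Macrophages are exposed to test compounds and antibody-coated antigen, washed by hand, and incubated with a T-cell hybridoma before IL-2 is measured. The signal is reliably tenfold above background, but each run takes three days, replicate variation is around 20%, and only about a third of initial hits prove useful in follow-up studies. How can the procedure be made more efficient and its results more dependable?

The biggest gain will probably come from an early counterscreen, because your tenfold window is ample and many false hits are likely to be toxic compounds or drugs carried over to the hybridoma. Retest each hit with antibody-coated antigen and with the minimal peptide, both at doses giving 50 to 80% of maximum, and measure macrophage viability by ATP in a parallel plate. Keep the peptide arm even when viability, uptake and surface MHC look normal, since compounds such as rapamycin may pass those checks yet suppress responses after washing. Express each response relative to its own vehicle control. Compounds that change both by a similar proportion are unlikely to be processing-specific. Start with a dozen old hits, both useful and failed, to see whether this separates them.

Hand washing is the likeliest source of variation, through uneven cell loss and residual liquid. Use a gentle plate washer, or a multichannel manifold at fixed height, and check retention once with a nuclear stain. Prepare immune complexes at a fixed ratio and incubation time, fill edge wells with buffer, and scatter at least eight vehicle and eight inhibitor controls across each plate. Aim for variation below 15% and Z′ above 0.5, and require hits to repeat on a separate day.

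To save time, freeze large, tested batches of both cell types. Plate about 50,000 macrophages per well of a 96-well plate the evening before, give compounds for one hour and antigen for three to four, then wash and add 100,000 hybridoma cells overnight. A no-wash IL-2 assay such as HTRF or AlphaLISA gives results within hours the next day. An NFAT-luciferase hybridoma can cut coculture to about six hours, but is only worth making for a long campaign.

Take surviving hits through an eight-point dose response using fresh compound, with a peptide arm at every dose. Measure fluorescent immune complex uptake to separate Fc receptor effects from processing, and confirm with macrophages fixed after loading, which allows thorough drug removal. If carryover explains most old failures, move fixation into the primary screen. Run the old and new procedures side by side twice before switching.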